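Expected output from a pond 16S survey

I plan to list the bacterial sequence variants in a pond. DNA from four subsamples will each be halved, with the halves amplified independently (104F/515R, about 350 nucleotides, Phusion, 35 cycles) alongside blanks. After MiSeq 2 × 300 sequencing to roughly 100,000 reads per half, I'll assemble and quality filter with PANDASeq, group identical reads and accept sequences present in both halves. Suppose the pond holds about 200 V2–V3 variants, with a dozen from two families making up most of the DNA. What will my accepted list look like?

My filter assumes that real sequences recur while artefacts arise in only one half. But the halves share the same templates, primers, polymerase and sequencing chemistry, so I need to ask whether they would make the same mistakes.

Chimeras seem very likely to recur. A dozen abundant templates from two families share long, similar stretches, and late in 35 cycles incomplete products can readily prime on a relative. Any crossover between the same two neighbouring differences yields exactly the same hybrid, so the breakpoint needn't match to the base. With dozens of parent pairs and perhaps tens of distinguishable crossovers each, there are roughly hundreds to a few thousand favoured products. If chimeras make up even 5% of reads, that is 5,000 reads per half spread over this limited set, and many will appear in both. PANDASeq will pass them as good reads, and the blanks lack the parents to produce them.

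Point errors also repeat. Each dominant variant gets roughly 6,000 reads and has about 1,050 possible single substitutions. At a residual error rate of 0.01–0.1% per base, each substitution appears about 0.2–2 times per half. Across twelve parents, that gives several hundred to several thousand shared false sequences. Meanwhile, a real variant averaging one read per half passes only about 40% of the time, so recurrence can favour common artefacts over rare organisms.

I therefore expect an accepted list far longer than 200, probably a thousand or more. It will contain the dominant dozen and most reasonably abundant real variants, but most entries will be chimeras and near-copies from those two families, even though most reads are real. I should denoise each half with DADA2 or UNOISE, remove chimeras de novo, and only then require presence in both. Fewer cycles and a mock community of close relatives would help reduce and measure what remains.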